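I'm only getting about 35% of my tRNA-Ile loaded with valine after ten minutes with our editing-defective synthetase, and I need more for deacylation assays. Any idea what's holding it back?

My best bet is that much of your tRNA isn't chargeable. Test it with isoleucine and wild-type enzyme. If that also gives about 35%, refold it by heating to 80 °C and cooling slowly, adding 10 mM magnesium at 60 °C. If that fails, suspect damaged ends or missing modifications, and use tRNA overexpressed in cells.

If isoleucine loads well, valine is probably limiting, because IleRS binds it weakly. Try 5 to 10 mM valine, 2 to 5 µM enzyme, 4 mM ATP and pyrophosphatase, sampling over 30 minutes. If radiolabelled valine caps your concentration, label the tRNA instead. If loading is still rising, use more enzyme or time, since changing the conserved editing-domain aspartate to alanine can itself slow charging severalfold in some IleRSs. A peak followed by decline suggests residual editing and ATP depletion.

Stop at the peak with acidic phenol and store at pH 5. Even 35% usually suffices for deacylation assays.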